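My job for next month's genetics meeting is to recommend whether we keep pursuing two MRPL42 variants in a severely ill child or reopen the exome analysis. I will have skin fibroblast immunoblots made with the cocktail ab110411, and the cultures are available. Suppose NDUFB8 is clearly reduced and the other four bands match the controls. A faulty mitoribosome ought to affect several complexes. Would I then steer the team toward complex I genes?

That recommendation would depend on complex IV being spared, which this blot can't establish. The cocktail sees complex IV only through MT-CO2. In skin fibroblasts with partial MRPL42 loss, that band looks normal even though the complex is deficient, and this happens in severe disease too. The pattern I'm imagining is therefore compatible with the very gene I'd be discarding.

Before ranking anything, I need complex IV enzyme activity and a blot for nuclear-encoded COX4. I'll put COX4 on another membrane so that NDUFB8 can't overlap it. Using the same lysates and signals within the linear range, I'll normalize COX4 and MT-CO2 to total protein and divide patient by control for each.

If COX4 and activity are low, the child's cells have a combined deficiency, as expected of a mitoribosome fault, and I have reason to pursue MRPL42 further. If those results aren't ready for the meeting, I'll present complex IV as an open question and recommend that the variants keep their current priority.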